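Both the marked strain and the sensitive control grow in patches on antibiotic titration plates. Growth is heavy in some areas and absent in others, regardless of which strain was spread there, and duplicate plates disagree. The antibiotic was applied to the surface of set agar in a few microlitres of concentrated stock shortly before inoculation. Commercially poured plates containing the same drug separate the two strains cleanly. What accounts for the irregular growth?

The antibiotic is almost certainly unevenly distributed. A few microlitres soak into agar close to where they land, before a spreader can carry them across the plate, and there was little time for diffusion. Some areas therefore contain enough drug to stop even the marked strain, while others contain so little that the control grows. The clean result on commercial plates shows that the strains and marker are fine.

Mix the drug into the agar before pouring. Cool the autoclaved medium to 50 to 55 °C, add the stock, swirl thoroughly and pour about 25 ml per 90 mm plate on a level bench. For the lowest concentrations, dilute the stock first so that you are pipetting at least 10 to 20 µl. A twofold series from one eighth to twice the commercial concentration, plus a drug-free plate, is a sensible range.

If you must use plates that are already poured, calculate the dose for the full agar volume, dilute it into about 200 µl of sterile water or another compatible diluent, and spread it immediately with glass beads. Leave the plates for several hours, preferably overnight in the fridge and in the dark. That is usually adequate for routine selection, but poured plates are more reliable for a titration.

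On the next run, dry off any surface moisture, match the cultures by OD and spot 5 µl of tenfold dilutions of both strains on each plate, with a commercial plate alongside. Duplicates should now agree, and you can choose the lowest concentration that fully suppresses the control without reducing the marked strain's colony count.

If patches persist, look at the drug-free plate. Irregular growth there points to inoculation or wet agar, whereas even growth points to incomplete mixing of the drug. If the control instead grows evenly at the commercial concentration, make fresh stock and check that your base medium matches theirs.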